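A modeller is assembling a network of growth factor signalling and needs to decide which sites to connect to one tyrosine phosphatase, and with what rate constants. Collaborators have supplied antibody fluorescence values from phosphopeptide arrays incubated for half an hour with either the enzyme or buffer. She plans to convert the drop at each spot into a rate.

Start with how fluorescence arises. After background subtraction, a buffer spot gives B = cN, where N counts phosphopeptides and c is signal per peptide. If treatment dephosphorylates a fraction d, and bound protein covers a fraction m of the remainder, then T = cN(1 − d)(1 − m). Therefore:

Loss = 1 − T/B = 1 − (1 − d)(1 − m).

One measurement cannot determine two unknowns, however often it is replicated. Any loss is compatible with d = 0.

To remove m, strip both slides before staining with 6 M then 3 M urea, 20 minutes each, followed by water. Check for residual protein with an anti-enzyme antibody.

To remove the enzyme's contribution to d, substitute equally concentrated catalytic mutant. Remaining loss suggests binding or contamination. Trapping can change m, so simple subtraction is invalid.

To observe d directly, use soluble peptides, including a non-hit and a known substrate. Quench time points in 1% trifluoroacetic acid and calculate product/(product + phosphopeptide) by HPLC.

Finally, fit initial rates at concentrations spanning KM to v = kcat[E][S]/(KM + [S]). These peptide constants can inform the model, while array-only connections remain tentative.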